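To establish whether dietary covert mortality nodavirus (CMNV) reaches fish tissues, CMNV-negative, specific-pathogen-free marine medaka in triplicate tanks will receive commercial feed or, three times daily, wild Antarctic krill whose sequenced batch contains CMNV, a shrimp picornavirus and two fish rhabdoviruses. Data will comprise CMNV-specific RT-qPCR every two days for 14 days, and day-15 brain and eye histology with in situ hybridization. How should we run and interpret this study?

Let's ask what could imitate CMNV reaching tissue. The krill carries three other viruses, and the rhabdoviruses in particular might cause brain or eye lesions. However, our question concerns CMNV's location, and we answer it with sequence-specific assays. Those unrelated viruses would have to cross-react to mislead us, which is unlikely and easily checked against the batch sequences. They limit what we can say about disease, as does the different diet.

We should also consider feed residue. With three meals daily, gut or whole-fish samples could be PCR-positive without any uptake. We therefore rinse the fish and dissect brain and eye with clean instruments before opening the gut. Residue would be very unlikely to produce hybridization signal inside brain or retinal cells.

We can run the study as planned, with separate water systems, treated effluent, and positive and unrelated-probe controls. Tissue RT-qPCR positives plus intracellular hybridization in krill-fed fish, with commercial-feed fish negative, would show that CMNV RNA from the feed reaches those tissues. Negative results would mean no detectable arrival within 15 days. Claiming replication would need further evidence, such as negative-strand RNA, and we should describe any lesions as associated with krill feeding.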